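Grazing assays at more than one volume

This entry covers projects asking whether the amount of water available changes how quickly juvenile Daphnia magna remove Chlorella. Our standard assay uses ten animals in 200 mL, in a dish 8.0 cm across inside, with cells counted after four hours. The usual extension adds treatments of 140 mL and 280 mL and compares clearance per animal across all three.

1. Keep water depth divided by diameter at the standard r = 0.5. Higher ratios slow swimming and lower clearance, even with oxygen and grazer-free counts unchanged.
2. Choose diameters from D = (4V/(πr))^(1/3), giving 7.1 cm for V = 140 mL and 8.9 cm for 280 mL. Simply filling deeper lowers clearance, while simply widening generally raises it.
3. Match food and animals per litre, and give each geometry grazer-free controls, so that rates are comparable.
4. Repeat at a second ratio if possible, because proportional scaling still changes depth and has not been directly tested.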